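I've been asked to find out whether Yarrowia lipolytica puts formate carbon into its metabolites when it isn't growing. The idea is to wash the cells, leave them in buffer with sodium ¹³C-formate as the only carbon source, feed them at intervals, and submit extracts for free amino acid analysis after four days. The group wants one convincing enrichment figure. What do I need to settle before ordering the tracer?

The four days matter most. My instinct says that slow incorporation needs a long wait, but that fails in dense, glycerol-pregrown Komagataella phaffii resting in phosphate buffer on formate alone. Its free metabolites gain label and then lose it, ending lower at 72 hours than at 24 despite top-ups. I don't know that Yarrowia does the same. If it does, a lone day-four sample would have me underreporting assimilation.

Could I design the loss away? Starving cells might dilute their pools with old biomass carbon, or sodium formate consumption might push the pH up and slow uptake. Neither idea has been tested, so my effort is better spent checking the harvest time directly.

I'll run a small pilot with two labelled cultures, plus controls given ordinary formate. I'll borrow the K. phaffii feeding as a starting point: 30 mM initially, measured and restored to 30 mM at 7, 17 and 22 hours. Then I'll keep restoring it daily, with a last addition at 94 hours. Sampling at 24 and 96 hours puts each sample 2 hours after a feed, so time since feeding won't muddy the comparison.

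I'll compare serine, glycine and aspartate. Methionine gets no say, since in K. phaffii it stays labelled while the rest fade.

I should write my rules down now. If both time points look like the controls, I can't conclude anything, and I'll try earlier samples. If there is clear label that is steady or higher at 96 hours, the group gets its four days, with precisely the pilot's feeding, including that last addition. If label falls by more than the spread between duplicates and the measurement error, I've shown a loss without explaining it, and the main run stops at 24 hours.

I'll order enough tracer for the pilot and run that first.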